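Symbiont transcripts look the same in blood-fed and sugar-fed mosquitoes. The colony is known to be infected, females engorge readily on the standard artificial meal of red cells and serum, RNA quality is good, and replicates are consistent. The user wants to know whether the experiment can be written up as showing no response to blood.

Check the serum's history before accepting this result. Heat inactivation alters the meal and can remove a symbiont response, which further replicates will not restore. If the serum was heated, report no detectable change with that diet only. Then repeat with each donor's fresh serum divided into an untreated half and a half held at 56°C for 30 minutes. Mix each 1:1 with the same washed cells and feed alongside sugar. Judge blood's effect from unheated versus sugar. Evidence for masking is limited, so test it directly by comparing the two blood meals.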